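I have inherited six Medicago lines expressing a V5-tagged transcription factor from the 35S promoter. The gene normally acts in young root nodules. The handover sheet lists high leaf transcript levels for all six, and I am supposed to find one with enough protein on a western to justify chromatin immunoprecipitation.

Ordinarily I would blot leaflets, but they might degrade this factor before I harvest, making good lines look empty. I'll try young nodules, where native expression should peak, alongside leaflets and matching wild-type samples. That choice is only a guide until my pilot confirms it. Then I'll compare all six in whichever tissue works. If leaflets are blank, I'll give their living protoplasts 50 µM MG132 or DMSO, sampling at zero, two and four hours. Signal only with inhibitor would implicate the proteasome. Adding it during grinding would be too late.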